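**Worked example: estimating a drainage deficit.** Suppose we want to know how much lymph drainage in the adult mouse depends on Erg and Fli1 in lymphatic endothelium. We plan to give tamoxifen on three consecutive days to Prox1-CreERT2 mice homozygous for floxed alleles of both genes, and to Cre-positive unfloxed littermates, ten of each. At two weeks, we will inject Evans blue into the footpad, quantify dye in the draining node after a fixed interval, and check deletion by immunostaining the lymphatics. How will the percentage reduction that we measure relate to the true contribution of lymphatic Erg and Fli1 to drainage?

The obvious reading is that the percentage reduction approximates the share of drainage that depends on the two genes. If mutant nodes hold 40% as much dye as control nodes, about 60% of delivery in this assay requires lymphatic Erg and Fli1. Both groups carry Cre and receive tamoxifen, so the effects of those are shared.

What could undo this is incomplete deletion. Each cell must recombine four alleles, and cells that escape could keep vessels working, making the measured deficit too small. For that to matter, a substantial fraction of the endothelium would have to retain protein. As a rough illustration, if the deficit scales with the fraction of cells deleted, a true 60% reduction would read as 54% with 90% deletion, but as only 30% with half the cells deleted. The first gap is probably smaller than the uncertainty from ten mice per group, whereas the second would mislead us.

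The first case is much more likely here. Prox1-CreERT2 generally recombines efficiently in adult lymphatics with repeated tamoxifen, and two weeks is ample for existing transcription factor protein to decay. Extensive escape would also be visible in the planned immunostaining, as lymphatic nuclei still positive for ERG or FLI1.

The obvious reading therefore holds. With staining confirming loss of both proteins, the measured reduction is a fair estimate of their combined contribution to drainage at two weeks after deletion.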